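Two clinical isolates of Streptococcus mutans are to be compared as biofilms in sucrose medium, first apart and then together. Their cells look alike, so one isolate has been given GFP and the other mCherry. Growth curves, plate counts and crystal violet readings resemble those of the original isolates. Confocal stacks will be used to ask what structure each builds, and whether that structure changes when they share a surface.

A hasty result would credit the red isolate with clumps that its construct may have caused. To see why, write any measured feature, such as aggregate size, as a sum:

Observed value = parent's value + construct's effect in that isolate + replicate variation.

With one color per isolate, the first two terms cannot be separated. Nor can the second be borrowed from another strain, since an mCherry construct can make one S. mutans isolate aggregate and leave another unchanged. Counts and biomass cannot supply it either, because the same amount of material can lie flat or stand in heaps. The procedure follows from these constraints.

1. Every combination has its own unknown effect, so build A-GFP, A-mCherry, B-GFP and B-mCherry.
2. Estimating those effects requires a baseline and a measure of variation. Grow all four separately beside both unlabeled parents in at least three independent experiments.
3. Parents have no reporter, so image everything with one spectrally separate counterstain, adding fluorescent dextran for glucan. At five or more sites per sample, record lawn or aggregate form, coverage, aggregate size and thickness.
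4. Subtract the parent's value from the labeled strain's value. Reject strains whose difference consistently exceeds replicate variation, whichever color they carry.
5. Pair the survivors. If only B-mCherry fails, use A-mCherry with B-GFP. If all pass, grow both reciprocal mixtures and confirm that arrangement follows the isolate. Averaging in an altered pairing retains its bias, so never include one. If no pair survives, change the reporter or vector.
6. Grow the pair alone and mixed 1:1 at equal total inoculum. Measure height, volume per area and overlap, consulting side views and projections. Compare each partner with the identically labeled strain alone.

Evidence for the construct effect is thin and qualitative, and a resistance marker could be responsible. The parent comparisons and reciprocal mixtures are reasoned precautions that let you assess it in your own strains.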